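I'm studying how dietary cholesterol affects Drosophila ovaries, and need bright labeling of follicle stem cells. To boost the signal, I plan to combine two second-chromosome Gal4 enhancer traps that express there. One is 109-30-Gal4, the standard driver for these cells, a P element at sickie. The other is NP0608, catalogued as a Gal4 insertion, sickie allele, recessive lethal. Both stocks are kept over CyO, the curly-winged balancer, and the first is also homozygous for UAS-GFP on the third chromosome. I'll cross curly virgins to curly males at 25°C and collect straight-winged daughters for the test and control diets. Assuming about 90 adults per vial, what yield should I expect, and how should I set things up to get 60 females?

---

Let's start with the ordinary arithmetic. A quarter of the zygotes get two CyO chromosomes and die, so a third of the survivors should have straight wings. Out of 90 adults, that gives 15 useful daughters, and four vials would average 60.

But that assumes a fly carrying both insertions lives. Both sit in sickie, so your chosen daughters would have no undisturbed copy of it. NP0608 is listed as recessive lethal, and 109-30 is also kept balanced, which hints that its homozygotes do poorly. Their shared expression could simply reflect two hits in the same regulatory region.

Could they complement anyway? The lethality might come from another mutation on the NP0608 chromosome, or the insertions might affect different transcripts. Both are possible, but nothing you've described establishes either. Nor does the routine use of 109-30 reassure me, because it is normally used opposite a normal chromosome. If they fail to complement, you could still get crowded, healthy vials in which every fly is curly, and extra vials wouldn't help.

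Now, how much brightness would you gain for that risk? Your first stock has one Gal4 and two UAS-GFP copies. The daughters would have two Gal4 copies but only one reporter, since the NP0608 parent supplies none. If output scales roughly with each, you've traded one times two for two times one. If Gal4 is already near saturation, you'd actually lose signal. Any survivors might also have sickie defects that muddy a diet comparison.

So I'd expect few or no straight-winged daughters. I think that's more likely than not, though it remains a risk inferred from the stock descriptions, and the doubtful gain makes it a poor one to take.

I'd leave NP0608 out and cross your 109-30 stock to a homozygous third-chromosome UAS-GFP stock with normal second chromosomes. Half the offspring will have straight wings, carrying one driver, two reporters and an intact sickie copy. That gives about 22 daughters per vial, so set up four vials at 25°C, collect from around day ten, and split each vial's females between the diets.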